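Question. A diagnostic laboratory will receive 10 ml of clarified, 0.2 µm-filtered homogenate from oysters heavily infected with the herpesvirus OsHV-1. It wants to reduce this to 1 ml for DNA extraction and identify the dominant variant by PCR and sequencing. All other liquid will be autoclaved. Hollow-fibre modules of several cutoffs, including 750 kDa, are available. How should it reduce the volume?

Model answer. Membrane separations can be incomplete, which matters greatly when a small escaped share can trigger a full biological response. About 5% of OsHV-1 can cross 750 kDa fibres, notwithstanding its diameter, and kill injected oysters much as the whole inoculum does, probably because so little is needed. Making noninfectious permeate therefore calls for starting at 500 kDa and testing infectivity.

For that problem to arise, the permeate must reach an animal. Here it is destroyed, and the answer comes from the retained DNA. Keeping about 95% of an abundant target will identify the same dominant variant as keeping all of it.

The ordinary choice by size is adequate. Use the 750 kDa module, reduce the sample tenfold, and extract DNA from the retentate.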